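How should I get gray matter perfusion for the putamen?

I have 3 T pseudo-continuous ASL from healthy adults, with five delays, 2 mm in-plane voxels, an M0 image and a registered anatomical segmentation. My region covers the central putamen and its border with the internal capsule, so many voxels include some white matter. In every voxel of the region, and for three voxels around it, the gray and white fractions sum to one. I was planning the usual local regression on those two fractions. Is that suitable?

Go ahead with the two-tissue regression. It describes everything your voxels contain.

That model causes trouble when the fitting neighborhood includes cerebrospinal fluid (CSF). Labeled water enters CSF and lingers, and a model without a CSF column credits most of that signal to gray matter. Estimates can then run roughly 10% high in cortex and 30% high in choroid plexus, which is why CSF is normally worth including as a nuisance term. Your gray and white fractions, however, sum to one beyond the reach of a 5×5 kernel. A CSF column would contain only zeros, and its coefficient could not be estimated.

1. Put the gray and white fractions on the perfusion grid, and inspect their alignment along the internal capsule.

2. Reduce arterial signal by fitting each voxel with the Buxton model plus the term 2·α·M0b·aBV·exp(−ATT/T1b), present from arrival time ATT until ATT plus the label duration. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are blood's equilibrium magnetization and T1. Subtract the fitted arterial term.

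3. At each delay, solve ΔM_i = pGM_i·mGM + pWM_i·mWM by least squares over a 5×5 in-plane kernel. Each voxel supplies its difference signal ΔM and its two fractions p. The unknowns are the pure gray and white signals, mGM and mWM. Disregard mWM wherever the kernel holds almost no white matter.

4. Fit the kinetic model to mGM across your five delays, calibrate with M0, and average perfusion over the region.

Expect little change in voxels above 90% gray matter. The correction will matter most at the capsule border, where weakly perfused white matter dilutes the signal. If you later extend the analysis to the insular cortex or the ventricular edge of the caudate, add the CSF column there.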